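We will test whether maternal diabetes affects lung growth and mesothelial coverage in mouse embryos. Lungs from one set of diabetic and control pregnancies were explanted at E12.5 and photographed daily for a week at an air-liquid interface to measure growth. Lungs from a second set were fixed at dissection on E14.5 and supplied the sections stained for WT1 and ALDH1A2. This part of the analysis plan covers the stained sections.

Coverage will be scored conventionally. WT1 and ALDH1A2 can misrepresent the mesothelium after about a week of explant culture, but our explants contribute only growth measurements. Every stained section comes from freshly fixed lung, where both markers are appropriate.

After confirming the normal outline in controls, a blinded reader will express marker-lined surface length as a percentage of intact perimeter. Values will be averaged by embryo and then by litter for comparison. Consistently reduced staining in the diabetic group will be reported as a mesothelial abnormality.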